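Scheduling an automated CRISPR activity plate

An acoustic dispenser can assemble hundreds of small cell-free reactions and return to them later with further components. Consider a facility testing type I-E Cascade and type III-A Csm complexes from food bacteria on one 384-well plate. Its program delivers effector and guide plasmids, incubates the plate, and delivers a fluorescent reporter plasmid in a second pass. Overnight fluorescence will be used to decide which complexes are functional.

A uniform schedule seems fair, but the two families can respond to it in opposite ways. Prior expression deepens repression by Cascade and can eliminate repression by Csm. The resulting plate may suggest that only the Cascade systems work.

Program the Csm wells to receive all plasmids, reporter included, in a single pass before incubation, and begin reading promptly. Cascade can keep its two passes on a separate plate, provided that a poor-PAM control is included, because weak targets can also become repressed.

Assign each Csm complex several guides against the early portion of the reporter RNA. A late site alone can miss an active complex. Give every system a nontargeting control on the same schedule, and use wells of mix alone as blanks:

Relative expression = (targeting − blank)/(nontargeting − blank).

Values reproducibly below one indicate repression. Values near one leave activity undecided.

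These defaults have limited support, and shorter delays or distantly related complexes may behave differently. Before scheduling a second pass for Csm, confirm that a working guide represses under both programs.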